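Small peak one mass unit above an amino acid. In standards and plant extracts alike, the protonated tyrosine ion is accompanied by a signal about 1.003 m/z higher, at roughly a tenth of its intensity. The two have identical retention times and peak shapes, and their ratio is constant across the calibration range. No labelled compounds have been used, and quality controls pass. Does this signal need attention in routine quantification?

No, this is tyrosine's natural carbon-13 isotope peak, and it needs no action. Carbon is about 1.1% carbon-13, so with nine carbons you expect a signal at roughly 10% of the main ion, 1.003 higher. That puts it at m/z 183.084 beside protonated tyrosine at 182.081. The identical peak shape and constant ratio are exactly what an isotope peak should give.

Keep quantifying on the monoisotopic ion, or your usual transition from it. Standards and samples contain essentially the same isotope fraction, so calibration already accounts for it, and there is no need to add or subtract the smaller peak.

It would only matter if your work changed:

- If you add a labelled internal standard, choose one at least three mass units heavier so that natural isotopes contribute very little to its signal.
- If you start tracer experiments, correct for natural abundance before calculating enrichment.
- If you do untargeted profiling, turn on isotope grouping so it isn't counted as another metabolite.

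The ratio also makes a handy identity check, since a marked change in one sample can flag interference or detector saturation.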